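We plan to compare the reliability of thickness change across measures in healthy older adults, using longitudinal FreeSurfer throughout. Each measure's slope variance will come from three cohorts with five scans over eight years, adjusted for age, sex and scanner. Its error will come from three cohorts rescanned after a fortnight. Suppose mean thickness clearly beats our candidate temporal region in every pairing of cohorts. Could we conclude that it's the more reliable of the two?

Many would ask first whether cross-sectional processing had handicapped the region, but you're using longitudinal processing everywhere.

A claim that a whole outperforms one of its parts does make me pause, since combining parts discards true variation as well as noise. Across the cortex those losses roughly balance, so the mean usually sits near or a little above the median region. People go wrong when they infer superiority from low error alone, or from one dataset's ranking.

Your comparison already counts the lost signal, because slope variance is estimated for each measure from long follow-ups. Your errors come from separate days, and the ordering would have survived changes of cohort.

So yes, take that result at face value. For comparable adults and this pipeline, conclude that mean thickness is the more reliable of the two, and use it.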